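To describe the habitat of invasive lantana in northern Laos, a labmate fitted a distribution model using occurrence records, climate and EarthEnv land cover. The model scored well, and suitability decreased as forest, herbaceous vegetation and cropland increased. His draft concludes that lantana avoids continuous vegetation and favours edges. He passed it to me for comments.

The edge claim is premature. These scores mix cover with agreement among source maps, so a plant recorded where the maps conflict can appear to avoid every class. Map each pixel's maximum score across all land classes, including unmodelled ones but excluding open water. Set this beside the suitability map, and compare values at presences and background points. If suitable sites have low maxima, report only that suitability was highest where land cover was uncertain. Distinguishing real edges from ill-fitting classes or misclassification requires field observations or independent, finer imagery.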